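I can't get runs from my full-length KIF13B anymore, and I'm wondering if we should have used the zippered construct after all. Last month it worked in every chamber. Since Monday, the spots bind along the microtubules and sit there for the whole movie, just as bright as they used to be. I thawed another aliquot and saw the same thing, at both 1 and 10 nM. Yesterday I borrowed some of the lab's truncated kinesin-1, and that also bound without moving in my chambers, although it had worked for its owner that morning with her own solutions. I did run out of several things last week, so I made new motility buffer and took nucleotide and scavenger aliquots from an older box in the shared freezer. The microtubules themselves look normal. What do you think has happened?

My best bet is that your motors aren't getting usable ATP, and I'd suspect the nucleotide from the older box. Without ATP, kinesins bind tightly and sit still. The borrowed kinesin-1 stalling too points to your solutions, and the unchanged brightness suggests your KIF13B is intact, so there's no reason to switch to the zippered construct.

Those tubes could contain AMP-PNP, which would give exactly this result, or ATP that is degraded or much more dilute than you assumed. Next most likely is the new buffer, since omitting magnesium or using EDTA in place of EGTA would deprive the motors of MgATP. The scavenger comes third. If it's glucose oxidase and catalase, it can acidify a weakly buffered mix, although that usually makes movement deteriorate over time.

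To find out in one session, borrow your colleague's working solutions and use her kinesin-1 on your microtubules. Run one chamber with all her solutions, then three more, each substituting just your nucleotide, buffer or scavenger. Whichever stops the motor is the one to replace. For an even quicker first look, flow your usual mix made with her ATP at 1 to 2 mM into a stalled chamber. If the spots start walking, you have your answer.

For new ATP, make a 100 mM stock, adjust it to pH 7, check the concentration at 259 nm and freeze single-use aliquots. Add it with equimolar magnesium chloride. Absorbance won't vindicate the old tubes, because ATP, ADP and AMP-PNP all look alike. If the buffer is responsible, remake it with 1 to 2 mM magnesium chloride and 1 mM EGTA, and check the pH. If it's the scavenger, make fresh stocks and add them just before imaging.

Should her complete mix also fail, try her microtubules and coverslips in turn. Once kinesin-1 moves, go back to KIF13B at 1 nM, and mark the suspect tubes so nobody else loses a week.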